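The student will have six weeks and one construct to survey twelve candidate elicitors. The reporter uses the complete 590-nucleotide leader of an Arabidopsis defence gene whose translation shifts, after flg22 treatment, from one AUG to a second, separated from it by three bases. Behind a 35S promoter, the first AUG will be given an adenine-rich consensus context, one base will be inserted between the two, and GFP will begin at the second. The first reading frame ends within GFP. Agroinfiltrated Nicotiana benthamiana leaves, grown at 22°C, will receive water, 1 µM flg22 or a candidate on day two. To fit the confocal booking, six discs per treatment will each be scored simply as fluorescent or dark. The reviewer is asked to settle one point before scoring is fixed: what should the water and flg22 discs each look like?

The intended picture is dark water discs and fluorescent flg22 discs. With the inserted base, ribosomes starting at the first AUG read GFP out of frame and make nothing fluorescent. They terminate inside GFP, beyond its start, so reinitiation is unlikely to supply much signal either. Darkness therefore depends on almost no ribosomes starting at the second AUG in a resting leaf.

A scanning subunit reaches the first AUG in a favourable adenine-rich context and will usually start there. But even a good context does not capture every subunit, and any that passes meets the GFP start only seven nucleotides later. At such close spacing, small back and forth movements may also let the two codons compete. Strengthening the first should lower GFP output, but I cannot see it abolishing it.

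Would that minority be too faint to see? The 35S promoter and multiple T-DNA copies supply abundant transcript, GFP is stable, and it accumulates before treatment on day two. The native leader might restrain translation, but nothing stated suggests that it silences it, and a confocal detects modest amounts of GFP readily. The water-treated cells have also spent two days with Agrobacterium, which could partly trigger the defence switch, although my forecast does not depend on that.

Could flg22 discs be dark instead? N. benthamiana perceives flg22, and 1 µM is an ample dose. The altered context might weaken the shift, but even a fall in translation would leave the existing GFP in place. Any induction will be added to that background.

I therefore expect both water and flg22 discs to be fluorescent. I am fairly confident of that, and less sure that flg22 will be measurably brighter. I would replace fluorescent-or-dark scoring with intensity measured at fixed, unsaturated settings, and confirm that flg22 separates from water before starting the twelve candidates.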